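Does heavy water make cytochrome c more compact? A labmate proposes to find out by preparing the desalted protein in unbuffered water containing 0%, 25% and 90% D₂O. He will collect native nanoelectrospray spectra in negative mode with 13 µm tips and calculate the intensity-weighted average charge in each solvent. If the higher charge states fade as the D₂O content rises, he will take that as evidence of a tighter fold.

A quick reading would mistake lost signal for a change in shape. Under these conditions, cytochrome c loses roughly tenfold in signal-to-noise at 25% D₂O and disappears at 90%. Minor charge states can sink into the noise without any tightening of the fold, and the last sample would give no average at all.

Positive mode is the better choice. There the protein gains no extra sodium adducts, and at 25% D₂O it loses only about half its signal-to-noise, as expected from the broader isotope envelope.

If he also needs negative ions, he should use tips of about 1 µm for every sample, including the H₂O reference. These give resolved peaks in nearly 90% D₂O, though some extra adducts persist. With concentration and settings matched, he should compare signal-to-noise between solvents before calculating any average charge. A fall much larger than broadening accounts for means that the solvent is skewing the measurement.

My recommendation is to rewrite the plan around positive ions and compare the charge distributions there.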